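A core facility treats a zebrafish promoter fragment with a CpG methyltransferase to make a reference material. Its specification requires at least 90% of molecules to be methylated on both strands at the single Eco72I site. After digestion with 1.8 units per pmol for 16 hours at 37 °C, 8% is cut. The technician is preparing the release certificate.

**Does 92% survival meet the specification?**

It may not. Very roughly half of the molecules methylated on only one strand, either one, also survive this digest.

**How much could be incompletely methylated?**

Divide the cut fraction by h, the fraction of hemimethylated DNA that gets cut. With h near 0.5, up to 16% could be incomplete.

**What must precede release?**

Measure h, since one half is only approximate, using matching duplexes methylated on neither strand, each strand alone and both. Certify only if the controls behave and the cut fraction divided by h is at most 10%.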